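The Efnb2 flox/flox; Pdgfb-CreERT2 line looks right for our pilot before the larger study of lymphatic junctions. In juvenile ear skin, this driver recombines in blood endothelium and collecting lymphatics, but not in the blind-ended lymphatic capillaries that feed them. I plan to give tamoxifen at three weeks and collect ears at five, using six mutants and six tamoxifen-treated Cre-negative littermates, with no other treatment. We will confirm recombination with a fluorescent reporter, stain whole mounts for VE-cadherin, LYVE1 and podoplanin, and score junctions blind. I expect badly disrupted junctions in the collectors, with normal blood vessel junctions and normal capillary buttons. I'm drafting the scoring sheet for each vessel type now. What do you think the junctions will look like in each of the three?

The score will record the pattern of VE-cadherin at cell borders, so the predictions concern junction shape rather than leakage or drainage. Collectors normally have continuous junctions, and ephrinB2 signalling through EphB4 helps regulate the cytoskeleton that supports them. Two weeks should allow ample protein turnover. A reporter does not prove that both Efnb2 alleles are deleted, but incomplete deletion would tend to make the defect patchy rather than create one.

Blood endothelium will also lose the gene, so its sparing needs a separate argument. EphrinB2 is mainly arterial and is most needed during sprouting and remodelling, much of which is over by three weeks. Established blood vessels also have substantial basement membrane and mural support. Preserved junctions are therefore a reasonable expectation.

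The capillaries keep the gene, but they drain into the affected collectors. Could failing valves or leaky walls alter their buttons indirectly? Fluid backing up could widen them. It would also change the flow and stretch that their cells experience. Buttons remain capable of remodelling, the ear is still growing, and the collectors are the only outlet. If those vessels are as badly damaged as you expect, an intact gene is not enough to guarantee normal capillary junctions.

This argument makes a secondary defect plausible, but cannot establish its speed or appearance. Those are matters of observation: after juvenile Efnb2 loss in collectors, capillary buttons tend to look disorganized within two weeks, without any added challenge. The evidence is qualitative, so the proportion affected is unknown, and impaired drainage is a suggested cause only.

I therefore expect fragmented, irregular junctions in collectors, essentially normal junctions in blood vessels, and disordered buttons in capillaries. Give the capillaries a full section on the sheet, recording button length, spacing and orientation against the Cre-negative littermates. Identify each segment by blind ends, valves and network position, since a broken collector junction can mimic a button and mutant collectors can gain LYVE1. Also note whether each abnormal capillary is reporter-negative, which would support reading its defect as a consequence of collector damage.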